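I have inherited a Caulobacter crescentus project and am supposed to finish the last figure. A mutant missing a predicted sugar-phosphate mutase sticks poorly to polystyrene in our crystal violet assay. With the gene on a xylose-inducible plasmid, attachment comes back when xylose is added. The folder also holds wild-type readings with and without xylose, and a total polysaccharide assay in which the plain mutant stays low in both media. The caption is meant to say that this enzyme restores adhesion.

I cannot find attachment readings for the mutant given xylose without the gene. I need them, because xylose is food as well as a signal, and it might relieve the defect by itself. I see no bypass on the pathway map, but maps are incomplete. The low polysaccharide reading does not settle it either, since a little adhesive might be enough for sticking. The wild type attaches anyway.

I will put the wild type, the empty-vector mutant and the complemented mutant on one plate, each with and without xylose, and normalize staining to growth. I will read the empty-vector wells with xylose first. If they stay low, the gene gets the credit. If they rise partway, it gets only the gain above them. If they match the complemented wells, I will redo the test with the native promoter.

I know of this effect only from limited phage work in another species, so these wells must decide whether it happens here. Meanwhile, my caption will say that an effect of xylose has not been excluded.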